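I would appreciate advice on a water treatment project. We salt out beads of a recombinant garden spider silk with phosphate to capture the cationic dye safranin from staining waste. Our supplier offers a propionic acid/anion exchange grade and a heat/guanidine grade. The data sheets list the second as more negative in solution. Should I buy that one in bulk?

Request samples first, since the charge order can flip when beads assemble. An acid grade untouched by guanidine may produce beads with about double the negative zeta potential and greater cation uptake. This is unconfirmed for your silk and dye.

Prepare beads identically from both samples, determine their zeta potential in 10 mM NaCl, and buy whichever removes more safranin per milligram overnight. Avoid casually reprocessing the winner. Precipitating it and dissolving it in guanidine thiocyanate can eliminate differences in bead size and surface, with unknown consequences for charge and capacity.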